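Seeing an overexpressed, activated receptor suppress a signal in fly wings, you might decide that its normal job is inhibition. But removing it leaves the signal nearly normal. The surplus probably just commandeers a partner that a related receptor requires.

Similarly, piling purified oxygenase into a cell lysate can slow the reaction that it catalyses. The enzyme needs helper proteins from the lysate, and too much probably leaves few molecules with a full set. Both additions raise demand without raising supply.

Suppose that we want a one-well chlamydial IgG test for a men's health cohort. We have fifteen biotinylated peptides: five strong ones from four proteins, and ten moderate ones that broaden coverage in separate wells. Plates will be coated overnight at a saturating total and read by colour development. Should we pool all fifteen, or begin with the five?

Our scarce partner is the plate surface. Ten more claimants cut each strong peptide's share from a fifth to a fifteenth, so the broader pool could detect fewer men. Unlike helper proteins, room on a full plate cannot be topped up.

Pools typically read below a serum's best peptide even in antigen excess, probably through loss of two-armed binding, and moderate peptides lose the most sensitivity. Begin with the five, but check, because small pools succeed in some labs and disappoint in others.

1. Coat each at one fifth of the total.
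2. Run the pool and individual peptides on the same sera, including weak reactors, with identical detection.
3. Subtract each serum's no-peptide background, and set every pool's cutoff from negatives.
4. Admit a moderate peptide only for a net gain in positives at matched specificity.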